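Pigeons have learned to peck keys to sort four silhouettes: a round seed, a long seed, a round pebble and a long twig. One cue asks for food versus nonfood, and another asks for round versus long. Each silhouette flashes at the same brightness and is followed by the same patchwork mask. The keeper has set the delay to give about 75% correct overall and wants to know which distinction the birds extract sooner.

**Why might the food judgement score higher even if both are processed equally fast?**

The mask might hide both seeds especially well. A bird could then earn rewards by pecking "food" whenever it sees nothing. That habit cannot help with shape, because one seed is round and the other long. Calibrating overall accuracy leaves this clue intact.

**How large could the advantage be?**

If equally frequent categories are seen with probabilities a and b, and the first is guessed on a proportion c of unseen trials, the gain is (c − 0.5)(b − a)/2. Supposing a = 0.3, b = 0.7 and c = 1, guessing adds ten percentage points.

**What should the keeper do first?**

Train a present/absent response, make half the trials blank, and interleave silhouettes across delays. Calculate d′ = z(hit rate) − z(false-alarm rate) for each bird, silhouette and delay. Adjust each silhouette's contrast until detection matches at intermediate delays, then use those settings for both judgements. This remedy is largely untested, so retain a detection block and inspect errors by silhouette.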